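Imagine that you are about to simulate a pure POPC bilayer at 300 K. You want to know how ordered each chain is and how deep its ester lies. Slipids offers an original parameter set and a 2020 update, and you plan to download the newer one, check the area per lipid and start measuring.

That area will look the same whichever you choose, so it cannot warn you of what changes underneath. The update gives you better headgroup and glycerol order, but it multiplies the sn-1 order error severalfold and leaves the esters side by side in depth. Why? Perhaps refitting glycerol distorted the chain's attachment, or perhaps a torsion is wrong in the release or topology. You needn't settle that, because the original escapes the defect in both cases. For questions about the esters or sn-1, run the original POPC parameters with both cutoffs at 1.4 nm.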